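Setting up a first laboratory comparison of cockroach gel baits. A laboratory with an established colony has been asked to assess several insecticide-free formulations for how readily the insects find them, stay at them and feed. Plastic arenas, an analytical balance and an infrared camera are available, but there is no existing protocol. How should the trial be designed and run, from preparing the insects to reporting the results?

Test each gel in its own arena, using video to measure finding and staying, and weight loss to measure feeding. Include a reference food, such as the colony diet, in every run. These starting conditions suit German cockroaches, and larger species need more space and bait.

1. Use ten adult males per arena, since female feeding varies with the reproductive cycle. Use each insect once, and allow two days of recovery after any carbon dioxide anaesthesia.
2. Prepare arenas of about 30 by 40 cm, greasing the upper walls with petroleum jelly and mineral oil. Put a cardboard shelter and water at one end.
3. Acclimatise the insects there for 24 hours without food, at about 26 °C and 50% humidity, on their usual light cycle.
4. Weigh about 0.3 g of gel on a small dish to 0.1 mg, and place it 25 cm from the shelter at lights off. Set out matching dishes of every gel under mesh, because evaporation can exceed consumption.
5. Film under infrared for four hours, then reweigh and subtract the loss from the matching controls. If evaporation swamps intake, dry leftovers and controls to constant weight at 60 °C and calculate dry matter eaten.
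6. Score coded videos for time to first contact, number of visits, visit duration and time with mouthparts on the gel.
7. After one pilot night, run eight to ten arenas per formulation, testing every formulation each night in randomised positions. Wash arenas and replace shelters between runs, since faeces cause aggregation.
8. Analyse with the arena as the replicate and night as a block. Keep arenas where the bait was never found, treating their discovery times as censored.

Report finding, staying and intake per insect separately, with confidence intervals, alongside strain, conditions, deaths and the evaporation correction. Then confirm the best two with females and nymphs, with colony diet alongside. That choice test is also the better main design if hungry insects eat every gel equally.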